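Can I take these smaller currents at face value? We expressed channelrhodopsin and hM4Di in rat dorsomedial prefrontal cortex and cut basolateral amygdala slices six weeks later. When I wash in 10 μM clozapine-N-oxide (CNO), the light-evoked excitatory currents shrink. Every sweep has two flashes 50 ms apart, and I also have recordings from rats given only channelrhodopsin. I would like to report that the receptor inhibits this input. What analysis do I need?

Most people would start by comparing each cell's current in CNO with its baseline and reading the decrease as inhibition. That is the right approach here.

The expected direction becomes unreliable when someone puts the Gq-coupled receptor hM3Dq on terminals to strengthen a pathway. Although it excites cell bodies, it can take about a third off evoked currents at rat ventromedial prefrontal synapses in the amygdala. Support for that is slim and other labs report mixed outcomes, so users of that receptor should record the direction at their own synapse. You used hM4Di, which couples to Gi and ordinarily reduces release. Your decrease is its intended effect, and you can analyze it in the usual way.

1. Apply your normal quality criteria, excluding cells with drifting baselines or substantial changes in series resistance.
2. For each cell, average the first current's amplitude over five baseline minutes and over the last five minutes in CNO.
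3. Calculate percentage change as 100 × (CNO − baseline)/baseline. Losing roughly two-thirds would be unsurprising in this projection.
4. Process the channelrhodopsin-only cells identically. They show how much change comes from rundown or from the drug itself.
5. Compare the groups with a two-sided test, accounting for cells that came from the same rat.
6. Divide the second current's amplitude by the first in each period. A ratio that rises as the first current falls supports reduced release.
7. Report the mean change, its confidence interval, and the numbers of cells and animals, together with a time course.

If the decrease is specific to the hM4Di group, go ahead and write that activating the receptor inhibits transmission at this input in slices.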